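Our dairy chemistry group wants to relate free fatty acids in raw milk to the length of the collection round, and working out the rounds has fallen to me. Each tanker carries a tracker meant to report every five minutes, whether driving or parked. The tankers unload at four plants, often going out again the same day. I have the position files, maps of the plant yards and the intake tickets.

Ordinarily I would cut tracks wherever positions fall inside a yard, but a tracker that stays silent throughout unloading would join two rounds. Merely marking silences gives me no durations. Instead, I'll subtract driving time to and from the plant from each gap. An inbound disappearance, an outbound reappearance and enough remaining time to unload together indicate a visit. Each plant needs its own thresholds, checked against known rounds, and intake tickets provide corroboration. I'll then time each end by road distance to the bay divided by speed, keeping unloading out of both rounds.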